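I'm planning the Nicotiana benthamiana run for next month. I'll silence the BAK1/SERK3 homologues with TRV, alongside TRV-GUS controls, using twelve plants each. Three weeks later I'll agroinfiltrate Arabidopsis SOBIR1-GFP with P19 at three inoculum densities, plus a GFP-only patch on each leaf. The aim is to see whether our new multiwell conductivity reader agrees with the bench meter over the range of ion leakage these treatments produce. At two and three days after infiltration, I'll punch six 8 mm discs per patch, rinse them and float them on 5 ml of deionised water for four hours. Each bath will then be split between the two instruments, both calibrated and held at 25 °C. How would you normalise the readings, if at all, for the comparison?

Each bath is split between two instruments, so both see the same liquid, and the question is whether they report the same conductivity. Ion leakage is usually expressed as a percentage of the total released by boiling, but that convention exists to compare tissues with different ion contents. Here, each pair of readings already shares its tissue.

I wonder first whether the silencing upsets that. Reducing BAK1/SERK3 could weaken the cell death caused by SOBIR1, and could alter leaf growth or background leakage. Those effects would matter for a biological conclusion, but they move both readings together. The same holds for leaf age, punching damage and uneven expression. With TRV-GUS plants, three inoculum densities, GFP patches and two sampling days, I expect a useful spread, and whatever spread emerges is the range of interest.

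Normalising could actually conceal a fault. If the new reader ran ten percent high, dividing by its own boiled total would cancel that error. Subtracting each instrument's GFP reading would similarly hide a constant offset. Using one shared denominator would preserve the disagreement but rescale it by an irrelevant property of the leaf.

Temperature is already matched, and both instruments are calibrated, so neither calls for a further correction. Leakage cannot continue once the liquid is separated from the discs. The remaining physical concern is that half a bath is only 2.5 ml, which may not cover some bench probes. Patches from one plant are also related, which affects the uncertainty of the comparison without requiring any change to the readings.

I would not normalise. I would compare the paired values in µS/cm, plotting their difference against their mean and reporting bias and limits of agreement, with plants as the units for confidence intervals and limits that widen if scatter grows with conductivity. My one check beforehand would be that a standard reads the same on the bench meter at the split volume as in a generous volume. I am very confident that raw readings are right for this purpose.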